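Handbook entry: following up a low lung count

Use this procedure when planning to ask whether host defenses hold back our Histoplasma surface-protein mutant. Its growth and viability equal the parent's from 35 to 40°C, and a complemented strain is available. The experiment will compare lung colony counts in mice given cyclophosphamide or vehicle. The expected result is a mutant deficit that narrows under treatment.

1. Read the strain's growth record first, because it determines what rescue can mean. Cyclophosphamide takes about 1°C off the temperature of mice, which normally approach 38°C at night. That confuses the interpretation for mutants that thrive at 37°C but fail a degree higher. Ours keeps pace with its parent across 35 to 40°C, so cooling is an unlikely explanation and the standard design applies.

2. Assign parent, mutant and complemented strains to both drug and vehicle groups under the approved animal protocol. The parent needs both treatments because its burden may also rise.

3. Plate each inoculum, and collect all lungs at the same interval after infection, so that differences in dose or timing do not pass for strain differences.

4. For each treatment, take mean log10 parent count minus mean log10 mutant count. Comparing these gaps shows whether the mutant benefits more than the parent. Confirm that the complemented strain resembles the parent, which ties the defect to the gene.

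5. Report a clearly smaller gap under cyclophosphamide as evidence of immune control. No warmed group is needed.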